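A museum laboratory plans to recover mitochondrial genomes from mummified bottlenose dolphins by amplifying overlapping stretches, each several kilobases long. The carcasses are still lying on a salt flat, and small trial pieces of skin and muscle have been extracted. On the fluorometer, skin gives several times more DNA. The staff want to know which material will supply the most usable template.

Fluorescence reflects DNA mass, but amplification requires unbroken targets. With random breaks at rate b per base, a target of length L survives with probability exp(−bL). Usable template therefore scales as host DNA mass × exp(−bL).

Mass helps proportionally, while breakage hurts exponentially. Weathering probably raises b in mummified skin, so sheltered muscle can win despite yielding less. Freeze deep muscle at −20 °C without ethanol, and take enough for several extractions to make up the mass.

Findings are sparse and differ among laboratories, so compare both tissues by gel and trial amplification.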